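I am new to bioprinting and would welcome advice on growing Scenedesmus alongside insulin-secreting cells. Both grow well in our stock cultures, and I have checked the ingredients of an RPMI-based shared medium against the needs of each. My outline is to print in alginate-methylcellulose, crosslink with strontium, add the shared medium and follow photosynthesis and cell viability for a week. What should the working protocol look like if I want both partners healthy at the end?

Your outline needs one addition: let the constructs stand in TRIS-phosphate (TP) algal medium for five minutes before they meet the shared medium. Compatible ingredients are not enough, because going there directly from strontium can slowly kill algae that initially appear healthy.

Beforehand, prepare TP using 0.75 g/L sodium nitrate as the replacement for ammonium chloride. Your shared medium should be three quarters RPMI and one quarter TP, with undiluted levels of serum, supplements and algal trace elements. Choose 100 µg/mL ampicillin over penicillin/streptomycin.

Print the inks close together, barely touching at most. After ten minutes in 70 mM SrCl₂, swap the bath immediately for enough TP to cover everything. Wait the whole five minutes, since merely rinsing does little good. Then switch to shared medium at 37 °C and 5% CO₂, under red light at about 100 µmol photons/m²/s.

Strains may differ, so track greening and photosynthetic yield in soaked, unsoaked and TP-only constructs on days one, four and seven. Stain the mammalian cells for viability with and without soaking.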